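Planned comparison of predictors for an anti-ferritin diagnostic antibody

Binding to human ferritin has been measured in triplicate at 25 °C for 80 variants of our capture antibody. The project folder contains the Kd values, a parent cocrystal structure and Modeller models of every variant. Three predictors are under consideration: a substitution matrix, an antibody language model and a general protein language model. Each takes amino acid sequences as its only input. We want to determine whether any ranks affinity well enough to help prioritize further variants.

We will compare the three predictors directly against the measurements. When a predictor reads modeled coordinates, its apparent accuracy also depends on the software that built them, and it should be tried with another builder before being discarded. Our predictors read only sequences. The Modeller files never enter the calculation, so rebuilding them could not alter any prediction.

First, we will express each replicate as ΔG = RT ln Kd, using molar Kd and a temperature of 298 K, and calculate each variant's mean and standard error. Twenty variants will be withheld, leaving sixty for selection.

Second, we will score each variant relative to the parent, with software versions and settings fixed beforehand. Signs will be set so that lower values predict tighter binding.

Third, we will plot predictions against ΔG for the selection set. Spearman correlation will be the primary measure because our purpose is ranking, and Pearson correlation will be reported alongside it.

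Fourth, we will gauge how far measurement error limits agreement. Two copies of the ΔG values will receive independent Gaussian noise matching the standard errors, and their correlation will be averaged over 1,000 repetitions.

Fifth, we will draw 2,000 bootstrap samples of variants and evaluate all three predictors on each. These will supply 95% intervals for the correlations and the differences between them.

Finally, we will evaluate the leader once on the withheld variants. We will adopt it if its selection interval lies above zero and its withheld correlation reaches 0.4, our chosen threshold for practical use. The next experimental panel will remain large and varied to allow for mistaken predictions.

If all three perform poorly despite a precise assay, we will conclude that they are unsuitable for this series and set them aside without further structural modeling.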